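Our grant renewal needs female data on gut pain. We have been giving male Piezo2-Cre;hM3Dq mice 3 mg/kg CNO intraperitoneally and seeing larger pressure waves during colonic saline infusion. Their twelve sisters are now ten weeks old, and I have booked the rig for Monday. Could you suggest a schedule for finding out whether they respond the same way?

Please cancel Monday's injections, because that dose kills females of this cross. Even a hundredth of the usual dose can leave them struggling to breathe for hours, and switching to intrathecal injection also causes dyspnea. Your males' good health cannot tell you what is safe for their sisters.

Plan on a new cohort in which only colon-projecting neurons receive the receptor.

This month, collect Piezo2-Cre animals of both sexes that lack the hM3Dq allele. The sisters cannot be reused, since virus would leave their existing receptors in place. Dilute about 5 µL of retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry into 20 µL of saline and inject four sites in the colonic muscle wall.

Two months later, take baselines, give 2 mg/kg CNO intraperitoneally, and repeat the recording within one to two hours. Watch the first females closely, since the safety evidence comes from one laboratory.

Afterward, verify labeling in T13–L2 and L6, with L4 negative. If males sensitize and well-labeled females do not, the difference may be real, and it does not justify extra CNO.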